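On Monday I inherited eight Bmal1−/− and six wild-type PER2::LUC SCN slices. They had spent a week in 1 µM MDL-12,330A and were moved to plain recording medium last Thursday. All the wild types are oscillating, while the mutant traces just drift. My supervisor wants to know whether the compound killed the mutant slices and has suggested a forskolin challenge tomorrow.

The forskolin should wait. Thursday's move was their only washout, and mutant slices coming out of this compound mostly stay arrhythmic until they get another, however promptly wild types rebound. Drifting traces do not yet imply death. Tomorrow I will lift all fourteen inserts into new dishes holding 1.2 mL of warm, inhibitor-free medium with 0.1 mM luciferin, seal them, and record at 36 °C for a week or longer. Support for this is slim, so I will check each trace for recurring peaks before deciding which slices need a viability test.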